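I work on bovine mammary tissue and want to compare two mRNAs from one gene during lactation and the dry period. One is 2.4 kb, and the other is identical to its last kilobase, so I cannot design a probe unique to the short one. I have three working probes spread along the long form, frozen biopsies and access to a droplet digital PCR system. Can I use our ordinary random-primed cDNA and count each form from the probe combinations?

Make new cDNA. Random priming copies one RNA as several pieces, which separate into different droplets and inflate your short form. You need one continuous cDNA per transcript, so steps 2 and 3 matter most.

1. Extract cold and pipette gently without vortexing. Aim for an RNA integrity number above 9, since degradation can shift both counts severalfold.
2. Design a single gene-specific primer just downstream of your most 3′ amplicon. Do not pool reverse primers. Oligo(dT) would need separate validation.
3. Reverse transcribe about 500 ng of DNase-treated RNA in a tube with SuperScript IV. This can hold regions together over nearly 3 kb.
4. Run a dilution series and choose a loading with under 20% of droplets positive for anything.
5. For each 20 µL, use 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix and 4 mM DTT. Start with 900 nM of each primer and 250 nM of each probe. Use 250 and 500 nM for two probes sharing a dye.
6. Generate droplets, seal, cycle and read.
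7. Estimate long molecules per droplet as −ln(1 − f), with f the fraction of all droplets positive for all three probes. Approximate the short form likewise from 3′-only droplets. Divide by droplet volume and correct for dilution. If the long share drops on further dilution, suspect chance co-occupancy.
8. Check full-length DNA, where under about 6% partial patterns is achievable. Then compare a full-length synthetic RNA's Poisson-corrected intact fraction with electrophoresis, because enzyme stops resemble short transcripts.
9. Knock down the long form in cultured cells. Steady short-form counts after roughly 80% knockdown suggest little artificial truncation.

One-step kits with Poisson-corrected linkage can work well for two regions on purified synthetic RNA, even near 9 kb. However, either route can make whole RNA appear broken, and labs get mixed results for reasons still unknown. This recipe's support comes from mammalian cells and liver, and its absolute conversion efficiency is unmeasured, so validate it for mammary tissue. It also misses fragments lacking the priming site and says nothing about sequence outside the assayed span.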